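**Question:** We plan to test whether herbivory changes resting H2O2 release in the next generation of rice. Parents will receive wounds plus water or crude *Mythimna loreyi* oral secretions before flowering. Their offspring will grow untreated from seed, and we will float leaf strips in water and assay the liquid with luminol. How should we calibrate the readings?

**Best answer:** A crude material and a sensitive assay in one experiment make me ask whether they meet, because stray constituents can lower sample readings while sparing clean standards. RNA that accompanies a purified protein, for instance, can conceal its DNA binding, probably by covering the binding surface.

These secretions do suppress luminol light, even at 1:500, and can hide a leaf strip's burst. Direct treatment therefore calls for dialysis at 3.5 kDa and use at 1:100.

But they must be in the tube to dim it, and yours touch only the parents. Make an ordinary H2O2 standard curve in water, subtract the reagent blank, and compare the two sets of offspring.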